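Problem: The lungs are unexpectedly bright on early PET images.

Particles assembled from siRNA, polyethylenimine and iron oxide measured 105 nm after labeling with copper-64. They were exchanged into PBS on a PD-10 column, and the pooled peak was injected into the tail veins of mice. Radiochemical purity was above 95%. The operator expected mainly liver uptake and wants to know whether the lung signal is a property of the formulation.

The size was measured before the column. Desalting charge-assembled particles into PBS can itself generate micron-scale aggregates, which can lodge in lung capillaries. High radiochemical purity does not exclude this, because clumped particles still carry their label.

The remedy is to filter after desalting and base the dose on the filtrate. Expect to keep roughly four fifths of the material. Run the procedure first with nonradioactive copper, taking dynamic light scattering (DLS) readings after labeling, desalting and filtration.

1. Condition the column with about 25 mL PBS, apply the reaction, and collect PBS fractions of about 0.2 mL.
2. Read activity and a particle signal, such as fluorescence. Combine about 1 mL from the richest fractions where the peaks overlap.
3. Push this through a sterile 0.22 µm PVDF syringe filter.
4. Assay the filtrate for activity per milliliter and for concentration, using standards of the same particles. It may be about twenty times weaker than the stock.
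5. Use volume = dose per kilogram × body mass ÷ filtrate concentration. Check that the volume is allowed and supplies enough activity, plus enough iron for any MRI.

The practice filtrate should show one population with a polydispersity index below about 0.3. On agarose, it should release free siRNA only when heparin is added. Continue checking radioactive batches by thin-layer chromatography.

If the main population is near 200 nm, this filter is unsuitable. Excess chelator can cause that enlargement, so reduce it to the lowest loading that labels efficiently.

Support for this fix comes from one particle platform, and the benefit to lung uptake is inferred from improved size. Verify recovery and cargo retention yourself, then repeat the scan before attributing the signal to the formulation.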